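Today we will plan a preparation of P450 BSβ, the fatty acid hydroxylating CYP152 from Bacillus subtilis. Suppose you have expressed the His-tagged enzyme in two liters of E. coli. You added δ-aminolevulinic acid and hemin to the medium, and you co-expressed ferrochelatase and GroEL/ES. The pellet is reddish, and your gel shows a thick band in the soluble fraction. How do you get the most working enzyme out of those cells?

Most of you would head straight for the nickel column. But strong expression can outrun heme loading, even with all those supplements, and about half of that band may be empty protein. Much of it can still accept heme, so feed the lysate before you purify.

Break the cells in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and spin. Remove nucleic acids with 0.1% (v/v) polyethylenimine and spin again.

Now write this down: add 0.02 mg hemin per mg of total lysate protein, and incubate for 16 hours. Fifty milliliters at 18 mg/mL takes 18 mg. Keeping it cold and dark is a sensible precaution.

Next morning, spin, bind to Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt. The columns also remove surplus hemin.

Expect roughly three-quarters occupancy and half again as much holoenzyme. The evidence is narrow, so purify an untreated portion too. Compare total activity and moles of heme per mole of enzyme, using pyridine hemochromagen and Bradford assays.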